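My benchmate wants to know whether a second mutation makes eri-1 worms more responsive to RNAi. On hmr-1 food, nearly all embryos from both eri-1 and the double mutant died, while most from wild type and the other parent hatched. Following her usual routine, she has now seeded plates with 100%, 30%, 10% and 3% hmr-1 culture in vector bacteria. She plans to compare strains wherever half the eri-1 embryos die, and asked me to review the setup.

I would reseed at 100%, 85%, 75%, 67% and 50%, using density-matched cultures. A clone that largely spares wild type may barely carry eri-1 past the lethal threshold, so even one-third vector could restore most hatching. Her diluted plates might then show healthy embryos in every strain. She can also drop the half-lethal target: the strongest mixture giving about 5–20% lethality leaves ample room for enhancement. She should compare the double and both parents there, on one batch. Support for this range is slim, so her pilot must check it.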